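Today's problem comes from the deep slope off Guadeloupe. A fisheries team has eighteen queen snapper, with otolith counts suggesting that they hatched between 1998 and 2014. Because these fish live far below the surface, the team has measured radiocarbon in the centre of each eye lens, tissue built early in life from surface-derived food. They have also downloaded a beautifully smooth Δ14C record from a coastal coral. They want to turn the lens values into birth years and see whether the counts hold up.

You may be tempted to slide each value across to the coral curve and read off a year. But what has that smoothness told you? Only that one colony kept a consistent record. It could sit above the local fish in every year. Since radiocarbon has been falling from about 1980, a high curve reaches any given value late, and your fish come out too young. The error, estimated minus true age, is about −(coral Δ14C − local known-age Δ14C)/|slope|. With a fall of a little over 2‰ a year, a 5‰ excess costs you about two years. A low curve does the opposite, and the map won't tell you which you have. Even a coral beside a river can read high.

So first, find out why that colony was sampled, and in which years. Then measure what fish record. Gather 25 to 30 regional samples of known date, covering several sites and three decades. Whole age-0 otoliths will do, as will the outer 0.2 mm of the ridges beside the sulcus in archived shallow-water adults with capture dates. Assign each its formation midpoint, regress Δ14C on date, and draw 95% prediction intervals. Compare the coral's height and slope with yours over shared years, and use your own line if they differ.

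Next, remember that lenses are only a possible substitute for otolith cores. Check that lenses from known-age young queen snapper fall inside your intervals. Without evidence that their early carbon follows your line, the answer stays inconclusive.

Now date each adult lens centre as capture year minus zone count, plus spawning time as a fraction of the year, plus half the years of growth sampled. Sum the squared residuals from your line, and repeat with every age raised and lowered by one, two and three years. A minimum at zero supports the counts, while one at added years means they run short. If neighbouring shifts nearly tie, admit that you cannot exclude a year's bias.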